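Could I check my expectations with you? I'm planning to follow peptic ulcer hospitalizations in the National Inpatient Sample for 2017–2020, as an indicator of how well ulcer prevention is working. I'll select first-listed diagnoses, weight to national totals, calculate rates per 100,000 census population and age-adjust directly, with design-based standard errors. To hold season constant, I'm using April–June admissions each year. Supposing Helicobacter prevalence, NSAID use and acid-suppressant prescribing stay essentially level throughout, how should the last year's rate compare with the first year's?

Let's put admissions on top of the fraction and population underneath. If the ulcer drivers stay level, we'd expect the age-adjusted rate to stay roughly level too. But the numerator needs someone to develop an ulcer, come to hospital and be admitted, so we're also assuming that the last two steps hold steady.

Could admissions in general have shifted enough to matter? Ordinarily they drift by perhaps a percent or two a year, which would do little over this span. Our last window, though, is April–June 2020, the first COVID-19 wave. People avoided emergency departments, endoscopy was restricted and admission thresholds rose. Non-COVID admissions fell sharply, most deeply in April, with partial recovery by June. Our census denominator doesn't shrink with them, and neither weighting nor age adjustment corrects for that. Using only this quarter actually concentrates the disruption.

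Would ulcers be spared because they're emergencies? Only partly. Perforations and major bleeds usually still force admission, but milder bleeds and painful ulcers can be managed at home or go undiagnosed. Without endoscopy, some admitted patients would also be coded as unspecified gastrointestinal hemorrhage and drop out of our count. Delayed presentations could add some severe cases, but probably too few to offset those losses.

So we should expect the 2020 rate to be clearly below the 2017 rate, by something like 15–30% as a rough estimate, with no improvement in prevention. I'd use 2017–2019 for the trend and report 2020 separately as a disrupted period. Then we can plot it monthly, including January and February, alongside non-COVID admissions and unspecified gastrointestinal bleeding, and split ulcers into perforated, bleeding and uncomplicated. An April trough shared with other conditions, with perforations falling least, would point to changed use of hospitals.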